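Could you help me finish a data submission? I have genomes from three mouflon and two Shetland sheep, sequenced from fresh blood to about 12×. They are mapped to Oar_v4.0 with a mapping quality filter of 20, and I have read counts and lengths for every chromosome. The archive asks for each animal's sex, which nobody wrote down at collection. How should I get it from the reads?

Divide X reads per base by each autosome's reads per base. The 26 ratios' mean is Rx, and their standard deviation over √26 is SE. Even at your depth, expect ewes around 0.74 and rams around 0.42 on this assembly, so the human female cutoff of 0.80 would miss normal ewes. Cutoffs should follow the observed clusters, but five animals are too few to define them. Use the Oar_v4.0 starting values: call XX if Rx − 1.96 × SE > 0.65, XY if Rx + 1.96 × SE < 0.50, and otherwise undetermined. These remain provisional, so check them with identically processed sheep of known sex.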